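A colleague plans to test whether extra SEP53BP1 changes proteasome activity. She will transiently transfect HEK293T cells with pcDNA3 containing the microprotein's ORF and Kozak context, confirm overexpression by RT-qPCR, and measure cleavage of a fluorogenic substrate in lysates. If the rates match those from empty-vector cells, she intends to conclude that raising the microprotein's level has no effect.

The plan could produce a convincing negative without testing the protein at all. In HEK293T cells this minimal plasmid passes an RNA check easily while making no detectable SEP53BP1. Unchanged cleavage would therefore say nothing about what the microprotein does.

The essential revision is to the insert. She should place the V3 transcript's native leader, some 400 nucleotides long, before the ORF and substitute GCG for each of its two AUGs. The natural leader rescues expression despite those AUGs, and removing them improves it. She needs its full length, as shorter pieces deliver less.

Overexpression should then be confirmed by immunoblot of the lysates used for the assay, in addition to RT-qPCR. An otherwise identical plasmid with the microprotein's start codon mutated will both verify the band and control for effects of the RNA.

The activity assay can stay as designed. She should reclone with the complete AUG-free leader and measure cleavage in lysates that show the band.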